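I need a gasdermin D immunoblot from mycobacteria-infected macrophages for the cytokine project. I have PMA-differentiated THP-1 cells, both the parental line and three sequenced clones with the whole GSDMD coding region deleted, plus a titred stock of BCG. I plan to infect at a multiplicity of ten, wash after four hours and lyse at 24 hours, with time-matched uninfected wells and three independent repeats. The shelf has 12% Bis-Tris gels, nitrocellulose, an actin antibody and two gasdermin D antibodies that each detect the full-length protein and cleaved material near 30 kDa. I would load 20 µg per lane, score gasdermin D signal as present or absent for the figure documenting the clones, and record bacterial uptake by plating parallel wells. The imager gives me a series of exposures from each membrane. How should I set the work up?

The figure only has to show that gasdermin D is present in the parental line and absent from the clones. Differentiated THP-1 cells normally express it well, so 20 µg should give a clear band near 53 kDa. Saturating that band would spoil quantification, but wouldn't alter a present-or-absent call. The opposite risk, a short exposure hiding weak signal in a clone, is covered by the exposure series.

Could infection use up the full-length protein, or release it from dying cells, and make the parent look negative? I think that is unlikely. BCG lacks ESX-1 and is generally a weak trigger of pyroptosis, both antibodies detect the cleaved material, and the uninfected wells provide an intact reference. The 30 kDa band may well be faint or missing, which wouldn't undermine the figure. A 12% gel and nitrocellulose suit both sizes.

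With the whole coding region deleted, I don't need to worry about a truncated product escaping detection. A band shared by parent and clones with only one antibody would probably be cross-reactivity, whereas a correctly sized band with both would make me suspect parental contamination. Bacterial protein should contribute little to the load at this multiplicity after washing, and actin will expose an underloaded lane. Uptake differences could matter for the cytokine work, but the plating records those and they cannot explain absence in uninfected clones.

I'll go ahead as planned. The four lines, infected and uninfected, fit in eight lanes plus a ladder, with one blot per gasdermin D antibody and actin on each. Across the three repeats, I'll call a clone negative when its actin is comparable and neither antibody shows specific signal at exposures where the parent is strong. The figure will show all eight lanes from a single exposure of each membrane.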